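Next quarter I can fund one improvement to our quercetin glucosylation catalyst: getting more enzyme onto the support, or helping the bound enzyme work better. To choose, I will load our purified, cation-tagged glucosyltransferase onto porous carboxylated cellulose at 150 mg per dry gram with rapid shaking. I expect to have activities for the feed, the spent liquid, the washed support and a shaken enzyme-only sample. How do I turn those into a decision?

Your choice depends on how much protein binds, so measure that too. With this system, equating lost activity with binding gives about twice the yield and half the effectiveness of a protein balance. That could send you toward fixing enzyme performance when uptake is the larger shortfall. The enzyme-only sample will not warn you of a loss requiring the support.

Obtain total protein and activity for the feed (P₀, A₀) and the spent liquid plus washes (P₁, A₁), blanking against buffer shaken with support and checking for precipitate. Bound protein is P₀ − P₁. Effectiveness is the support's total activity divided by [(P₀ − P₁) × A₀/P₀].

If specific activity in the liquid falls, put both protein yield, 1 − P₁/P₀, and apparent activity yield, 1 − A₁/A₀, in your proposal, and state the protein basis of effectiveness. Should the support preferentially bind active molecules, which is only a possibility, that effectiveness would flatter their retained activity.

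Fund better uptake if little protein binds but it works well. Fund better performance if effectiveness is poor even on the protein basis.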